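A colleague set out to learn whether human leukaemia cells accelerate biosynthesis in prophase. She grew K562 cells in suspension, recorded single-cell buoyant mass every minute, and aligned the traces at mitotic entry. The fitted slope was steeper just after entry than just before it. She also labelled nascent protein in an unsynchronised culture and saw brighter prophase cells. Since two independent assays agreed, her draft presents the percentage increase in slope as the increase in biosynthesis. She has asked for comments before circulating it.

The draft needs a measurement with mitotic swelling blocked. Cells gain roughly 10–20% in volume after entry, and although water is nearly neutrally buoyant, accompanying solutes can add mass. A cell doubling in 18 hours grows only about 1% in 15 minutes, so an extra 0.2% would inflate the rate by a fifth. Brighter labelling does not show that protein supplied that extra mass. I recommend the following.

1. Weigh cells every minute in vehicle or EIPA, a sodium–proton exchange inhibitor. Begin at 10 µM, added one to four hours before mitosis and maintained throughout.
2. Confirm by volume or density that the dose suppresses swelling, and check that G2 growth is preserved. If entry is timed from swelling, validate it with an independent marker.
3. Fit the final 30 minutes of G2 and the first 15 of mitosis, dividing each slope by its window's mean mass. Use sliding fits of 4–10 minutes to ensure that the mitotic window ends before the slowdown approaching metaphase.
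4. Compute each cell's mitotic-to-G2 ratio. The inhibited ratio better represents net biosynthesis, and the vehicle mean minus the inhibited mean estimates the swelling-associated contribution.
5. Give ten-minute O-propargyl-puromycin pulses with and without EIPA. Identify prophase cells as positive for both phospho-histone H3 and cyclin A, and normalise to G2 cells in the same sample. Avoid mitotic arrest, which itself suppresses growth.

If the excess vanishes and translation holds, she should call it swelling-associated and report translation separately. If translation also drops, the test cannot separate them. An excess that survives verified inhibition makes increased biosynthesis more plausible. Near-zero accumulation around anaphase should persist.

The evidence for this control is limited to one inhibitor in one line, and ion uptake remains a proposed mechanism. EIPA also alters intracellular pH and macropinocytosis, and secretion goes uncorrected. Some cells show no rise, so she should never subtract a fixed percentage.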